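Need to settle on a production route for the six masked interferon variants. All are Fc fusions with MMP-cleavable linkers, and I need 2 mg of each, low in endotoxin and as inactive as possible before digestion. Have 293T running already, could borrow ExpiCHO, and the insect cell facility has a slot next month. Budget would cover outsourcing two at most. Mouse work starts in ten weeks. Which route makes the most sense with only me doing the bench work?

I'd borrow ExpiCHO and make all six in parallel. It should give 2 mg from small shake flasks, with mammalian glycosylation suitable for mice. The 293T cells would mean handling much more medium, with serum proteases and bovine IgG to contend with, and they make several MMPs that can cut linkers during expression. The insect slot comes late and insect glycans can speed clearance.

I'd spend the first two weeks getting cells growing and preparing endotoxin-free DNA, then transfect 25 mL pilots using the standard protocol. Sampling on days 4, 6 and 8 for a reducing gel or anti-Fc blot will show both yield and linker clipping. Clipping is the main risk, since even 1% unmasked interferon limits apparent masking to about 100-fold. I'd therefore choose the harvest day by integrity, with viability ideally above 90%.

Production would follow in weeks four to six, at 100 to 200 mL each, adjusted to give about 5 mg before purification losses. I'd purify promptly and cold on Protein A, with EDTA in the clarified harvest, neutralise the eluate immediately, and polish by SEC. Protein A also captures clipped Fc species, and SEC may not resolve them, so prevention matters most. Fresh resin for each variant, pyrogen-free plastics and an SEC system cleaned with 0.5 M NaOH should keep endotoxin and carryover down.

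Weeks seven and eight are for intact mass or CE-SDS, endotoxin testing with a target below 1 EU/mg, and potency with and without MMP digestion on cells that respond to that species of interferon. Include a noncleavable linker control, since HEK-based reporters may unmask the protein themselves. That leaves two weeks for a repeat.

I'd get outsourcing quotes now and commit straight after the pilot for the two most troublesome variants, provided delivery fits. If lead times exceed five weeks, I'd send the two most important now instead. If CHO clips a linker even with early harvest, Expi293 or serum-free 293T is a fallback only if it clips less. Cleavage in 293T varies between labs and may differ for secreted fusions, so blot a small 293T comparison alongside the pilot. Marimastat from transfection onward can reduce clipping, but don't count on complete masking. A 293T line lacking MMP-2, -11, -15, -16 and -17 is a better bet if you can borrow one, as making it would take too much of your ten weeks.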